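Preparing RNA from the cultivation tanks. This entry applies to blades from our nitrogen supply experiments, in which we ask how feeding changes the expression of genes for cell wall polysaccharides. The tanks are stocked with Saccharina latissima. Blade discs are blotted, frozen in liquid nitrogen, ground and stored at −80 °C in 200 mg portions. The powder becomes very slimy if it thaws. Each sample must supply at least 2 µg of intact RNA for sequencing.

Use the customary CTAB/LiCl extraction. It is a poor choice for agar-producing reds, where quick guanidine lysis and a silica column recover several times more RNA. Saccharina, however, is a brown seaweed, and the phenolics and viscous alginate of browns tend to defeat columns.

1. Mix the frozen powder directly into CTAB extraction buffer, so that it never thaws unprotected.
2. Extract twice with chloroform, without phenol, keeping the upper phase each time. This removes proteins, pigments and debris.
3. Add lithium chloride to 2 M and leave overnight at 4 °C. RNA precipitates while much of the DNA and polysaccharide stays dissolved.
4. Centrifuge cold, wash the pellet with 70% ethanol to remove salt, and dissolve it in RNase-free water.
5. Treat with DNase, because residual DNA distorts expression measurements.
6. Check for a 28S/18S ratio of at least 1.0, because a good yield does not guarantee intact RNA.

Season and tissue condition may change the outcome, so run one batch of powder in triplicate before processing a new harvest.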